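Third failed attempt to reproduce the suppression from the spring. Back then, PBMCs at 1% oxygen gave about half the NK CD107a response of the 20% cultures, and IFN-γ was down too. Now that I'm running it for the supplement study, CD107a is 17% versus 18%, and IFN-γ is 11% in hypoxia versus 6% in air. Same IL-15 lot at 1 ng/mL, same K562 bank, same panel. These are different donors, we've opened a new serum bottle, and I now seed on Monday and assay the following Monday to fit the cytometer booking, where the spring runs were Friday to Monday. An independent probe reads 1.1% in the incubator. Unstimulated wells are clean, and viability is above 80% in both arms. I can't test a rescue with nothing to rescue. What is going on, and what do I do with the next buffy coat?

The likeliest cause is the schedule, because Friday to Monday is three days and Monday to Monday is seven. In PBMCs on low-dose IL-15, suppression at day 3 can give way to equal CD107a and reversed IFN-γ by day 7. NK cells in air divide and lose cytokine output, while hypoxic cells barely divide and keep theirs. That probably explains your IFN-γ, though it accounts less well for CD107a. Check the spring values: if air was well above 18% CD107a and 6% IFN-γ, your control has dropped.

Serum comes second, and mainly if the lot changed. Donor variation is less likely after three failures.

Seed the next buffy coat on Friday and assay on Monday, exactly as in spring, which keeps your booking. Carry parallel wells, labelled with a division dye before seeding, to day 7 if you can get a Friday slot, or challenge and fix them then and acquire on Monday. Run both oxygen levels, with old and new serum if any old remains, and record live NK counts. Give an extra set of day 7 wells fresh IL-15 on day 3, and freeze spare PBMCs.

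Suppression at day 3 alone confirms timing, so run the supplement study Friday to Monday. If it needs a week, measure killing, which can stay impaired despite normal CD107a. An IFN-γ gap that shrinks at equal division counts points to proliferation. If feeding restores day 7 suppression, cytokine was limiting. Suppression only in old serum means you need to screen lots. If nothing suppresses, thaw a spring donor if you have one, and check that the K562 challenge happens at each culture's own oxygen level. Hold the supplements until two donors reproduce the effect.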